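A fly biologist might assume that the longer young females stay in cold, short days, the more completely their ovaries shut down. In fact, yolk can become rare at about three weeks and then return without any warming, probably because the arrest weakens. Holding a treatment steady does not hold its effect steady.

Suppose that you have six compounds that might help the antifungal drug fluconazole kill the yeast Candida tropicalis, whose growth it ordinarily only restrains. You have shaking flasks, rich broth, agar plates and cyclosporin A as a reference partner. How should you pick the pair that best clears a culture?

Here too, living things will sit under one continuous treatment, and a measurement near their low point can pass for their final state. The drugs correspond to the cold, and multiplying survivors to the returning yolk. Choose the fastest killer, and you may discard a partner whose effect lasts longer.

In the related Candida albicans, this danger is real, though its cause is unknown. Fluconazole plus cyclosporin A looks strong at 24 hours but permits regrowth by 72, whereas fluconazole plus brefeldin A ties it early and holds counts at the detection limit.

For your species that is a suspicion, which a time course will settle. Start near 100,000 cells per millilitre, with untreated and single-drug controls. Plate washed samples on drug-free agar at 0, 24, 48 and 72 hours, even from clear flasks, and rank the pairs by the fall in viable count at 72 hours.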